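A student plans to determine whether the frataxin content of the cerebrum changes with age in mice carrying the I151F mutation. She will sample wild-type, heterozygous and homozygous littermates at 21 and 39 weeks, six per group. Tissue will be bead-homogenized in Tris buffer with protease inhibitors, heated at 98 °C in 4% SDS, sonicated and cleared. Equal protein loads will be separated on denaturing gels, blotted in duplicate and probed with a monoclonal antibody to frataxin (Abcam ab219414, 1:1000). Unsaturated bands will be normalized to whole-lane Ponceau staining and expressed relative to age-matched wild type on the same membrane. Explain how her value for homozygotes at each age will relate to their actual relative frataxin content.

Her value should be a fair estimate of homozygote frataxin as a fraction of wild type at each age, within the ordinary scatter of a western blot.

Hot SDS and sonication recover both soluble and aggregated protein, so a poorly folded mutant should still be extracted. Unsaturated bands, Ponceau normalization and wild-type samples on the same membrane control for exposure, loading and transfer.

Could the substitution itself weaken antibody binding? On a denaturing blot, that would require residue 151 to lie within the short stretch the monoclonal recognizes, roughly 5 to 15 of about 130 residues in the mature protein, and to matter for binding. That is unlikely, and nothing given points to it. Any such loss would also scale both ages by the same factor, preserving the proportional change she wants to measure.

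A homozygote band at, say, 10% of wild type therefore means about 10% as much frataxin, and a lower value at 39 weeks than at 21 means a decline relative to normal littermates.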